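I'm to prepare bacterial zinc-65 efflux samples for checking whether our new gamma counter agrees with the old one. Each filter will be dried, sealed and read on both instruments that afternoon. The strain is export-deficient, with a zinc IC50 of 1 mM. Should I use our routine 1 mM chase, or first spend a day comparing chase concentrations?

This procedure puts an active substance on working cells, which can change the behaviour being recorded. A chase at the IC50 may well overload this strain and slow its label loss, probably through inhibition or internal dilution. That would mislead me if I were reporting its normal efflux rate.

But my answer is a ratio of two readings from one sealed filter. Whatever zinc does to the cells is over before either reading, and both counters receive the same radioactivity.

I'll use the routine 1 mM chase and collect the usual time course. Then I'll count every filter on both instruments, subtract their backgrounds, and check whether the ratio stays constant from the hottest sample to the weakest.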